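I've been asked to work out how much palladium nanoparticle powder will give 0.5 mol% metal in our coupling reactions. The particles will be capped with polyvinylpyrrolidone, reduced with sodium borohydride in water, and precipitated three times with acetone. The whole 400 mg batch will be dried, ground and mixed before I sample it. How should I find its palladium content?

Uneven sampling would be most people's first concern, but grinding and mixing the entire batch answers that. What catches my eye is that the isolation collects anything insoluble. If I follow it with an equally unselective measurement, leftover reagents will pass for product. I remember that gentamicin can precipitate Congo red, so dye that merely pellets with bacteria gets reported as bound to their polysaccharide.

Here acetone could bring down sodium borate from the borohydride, as it does with silver particles. I don't know that it will with palladium, but burning off the polymer would leave any borate behind, and I would undercharge every reaction.

A thermogravimetric plateau could thus give me only an upper bound. I'll digest about 10 mg, accurately weighed, in aqua regia and measure palladium by plasma emission, checking boron and sodium too. The powder needed is then the required palladium mass divided by its measured fraction.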